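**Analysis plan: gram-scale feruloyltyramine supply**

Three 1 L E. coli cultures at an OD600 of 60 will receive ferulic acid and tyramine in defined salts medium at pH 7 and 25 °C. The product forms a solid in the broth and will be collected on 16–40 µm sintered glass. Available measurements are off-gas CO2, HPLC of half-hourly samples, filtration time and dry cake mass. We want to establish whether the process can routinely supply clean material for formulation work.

All cultures will run unseeded, receiving ferulic acid at 5 mM/h with 10% excess tyramine. Conventional seeding suppresses supersaturation but can clog the filter, without preventing the respiration dip or improving titer. Filtration time and recovery will therefore be the primary outcomes.

A dissolved peak near 1.4–2 mM, settling to about 0.2 mM, will count as normal. So will a roughly halved carbon transfer rate that recovers within five hours. A lasting drop with accumulating substrate will prompt slower feeding if early, or harvest if late.

Precipitated product will be calculated as total minus dissolved, with the total measured after dissolving whole-broth solids in pH 11 buffer.

Broth will be vacuum-filtered on harvest day, because storage beyond two days at 4 °C impairs filtration. Cakes will be washed twice with 40 mL of 2% HCl and dried. Targets are filtrate loss below 0.5% and purity above 95% by mass, reported alongside HPLC area purity.

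The evidence against seeding is limited and qualitative. If unseeded runs fail, we will test seeds against an unseeded control on the same primary outcomes.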